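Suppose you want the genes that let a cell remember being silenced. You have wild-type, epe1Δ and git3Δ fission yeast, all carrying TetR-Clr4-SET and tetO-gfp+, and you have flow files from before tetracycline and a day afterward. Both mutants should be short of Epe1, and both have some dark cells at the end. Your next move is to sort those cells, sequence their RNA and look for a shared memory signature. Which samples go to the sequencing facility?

That depends on what those cells were doing before the drug, so open the earliest files. Draw your off gate at the 99th percentile of a GFP-negative strain, and overlay the full histograms with silenced wild type and an unsilenced control.

Expect epe1Δ to start silenced and git3Δ to start leaky. That is surprising, since git3Δ lowers Epe1 and increases spreading at a native boundary. Low glucose shows the same split. We don't know why, and the evidence is thin, so trust your own overlay.

Where baselines match, divide the final off fraction by the initial one, and compare by doublings too. Where the baseline has shifted, can you just normalize? No, because arithmetic cannot make different starting chromatin equivalent. Report defective initial silencing, leave inheritance open, and do not submit those late dark cells as a memory population. Your gene list would inherit that unsupported label.

If git3Δ has a distinct dark peak, you could sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. Your conclusions would cover only that subset.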